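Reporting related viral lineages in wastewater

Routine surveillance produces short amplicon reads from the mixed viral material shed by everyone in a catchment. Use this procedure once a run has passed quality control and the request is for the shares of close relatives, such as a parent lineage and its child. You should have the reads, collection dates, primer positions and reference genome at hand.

1. Fit haplotypes drawn from the entire current mutation-annotated tree, using WEPP, before totaling any lineage. Single barcodes omit mutations that circulating genomes carry and may share with neighbors, biasing the split even when depth and bootstraps look excellent.
2. Mask bases under Phred 20 and Illumina alleles under 0.5% to suppress noise.
3. Place reads by parsimony. Weight each by 1/[(1 + mismatches) × equally good placements], so ambiguous reads count less.
4. Score nodes by summed weights times the square root of the genome fraction covered. Pick up to 300, removing each winner's reads to avoid reusing evidence.
5. Expand to about 5,000 candidates with neighbors, then minimize depth-weighted absolute allele-frequency error to obtain proportions.
6. Merge haplotypes under 0.5% into their nearest candidate, rarest first, and refit. Wholesale deletion could erase a real cluster.
7. Add neighbors within two mutations to catch near misses. Refit and prune until stable, for ten rounds at most.
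8. Sum into nonoverlapping lineages, including aliases. Pool groups spanned by indistinguishable haplotypes, since their split is arbitrary.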